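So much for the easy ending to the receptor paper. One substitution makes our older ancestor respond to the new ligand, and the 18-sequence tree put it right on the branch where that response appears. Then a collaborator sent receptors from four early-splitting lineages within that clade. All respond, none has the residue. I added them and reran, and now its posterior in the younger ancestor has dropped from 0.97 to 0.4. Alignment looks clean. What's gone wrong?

Probably nothing has gone wrong, and the 0.97 reflected sparse sampling. Early-splitting lineages strongly influence the state at the base of a clade, so your substitution most likely arose later, after the response had evolved by another route. It may even have arisen several times, since a sparse tree can merge independent gains into one early change. It is still sufficient in the older ancestor, but may not be the historical cause.

First check that you're comparing the same node, since the ancestor of your original responders may now sit inside a larger clade. If that ancestor keeps the residue and only the deeper one lacks it, a later origin fits. The other possibility is that the new sequences are misplaced or paralogous, so check their support and rerun with the topology constrained to accepted species relationships. If all four share a residue with the outgroups, repeated loss is unlikely.

A posterior of 0.4 is still unsettled, so gather every usable homologue, including from transcriptomes, especially more early lineages and close outgroups. Reconstruct both ancestors, list the branch's substitutions afresh, count the residue's origins, and subsample to see whether its placement stabilises.

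Then make the updated ancestor of all the responders with each plausible residue and measure full dose-response curves, alongside the updated older ancestor. If it responds either way, test the revised candidates in the older ancestor, starting near the pocket. If it needs the residue, the history remains ambiguous. Name a cause only when both its placement and its effect hold.

Either way, report the expanded tree. More than one route to the same response would still make a good ending.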